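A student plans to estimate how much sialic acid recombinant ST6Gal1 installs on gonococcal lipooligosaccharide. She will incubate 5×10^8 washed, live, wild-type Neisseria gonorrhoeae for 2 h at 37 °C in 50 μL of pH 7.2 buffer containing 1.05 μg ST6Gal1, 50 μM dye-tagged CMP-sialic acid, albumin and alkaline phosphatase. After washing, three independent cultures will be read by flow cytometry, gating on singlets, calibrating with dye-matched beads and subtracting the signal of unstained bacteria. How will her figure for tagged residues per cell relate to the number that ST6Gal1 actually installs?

If her figure proved wrong despite good beads and consistent cultures, I would look first at which enzyme attached the sugar. Subtracting unstained bacteria removes only autofluorescence. Wild-type gonococci have their own sialyltransferase, Lst, which uses externally supplied CMP-sialic acid to cap the same terminal galactoses that ST6Gal1 targets. The cytometer cannot tell their products apart.

For this to be negligible, the native route would have to reject the tagged donor almost entirely or be greatly outpaced. A bulky dye may slow it, but sialyltransferases often tolerate such substitutions, and 50 μM donor for two hours gives live cells ample opportunity. A substantial contribution is plausible. Noncovalent dye sticking would add to it, though probably much less after washing.

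Her figure will therefore most likely overestimate what ST6Gal1 installs, because it counts the products of both enzymes. The size of the excess needs measuring with wild-type cells given donor but no ST6Gal1. Simply subtracting that value could overcorrect, since the enzymes compete for sites. For the number she wants, I would have her use an lst deletion strain with and without ST6Gal1, keeping the tagged donor in both.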